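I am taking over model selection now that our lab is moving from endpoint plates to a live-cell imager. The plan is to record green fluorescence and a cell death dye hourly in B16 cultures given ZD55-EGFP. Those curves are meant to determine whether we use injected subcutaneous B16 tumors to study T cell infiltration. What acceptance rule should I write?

I should accept B16 on its established tumor response and remove the imaging cutoff. Hourly pictures still measure only fluorescence and death, and B16 shows essentially neither with this virus, even at 1,000 PFU per cell. Yet the cultures express viral E1A and increase surface MHC I and CD80. Injected subcutaneous tumors respond strongly in immunocompetent mice, and that response requires CD8 T cells. Flat curves would make me reject a model well suited to our question. This pairing needs no further screening, so I will schedule the infiltration study with vehicle controls.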